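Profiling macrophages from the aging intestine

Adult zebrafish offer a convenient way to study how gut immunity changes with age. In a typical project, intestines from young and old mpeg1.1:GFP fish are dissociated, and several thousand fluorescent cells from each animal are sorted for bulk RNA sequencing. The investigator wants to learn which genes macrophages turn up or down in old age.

A reporter shows promoter activity, which several cell types can share. Even in five-day larvae, *mpeg1.1* is expressed by neutrophils, metaphocytes, NK-like cells and dendritic-like cells as well as macrophages. Their GFP is real, so autofluorescence gating cannot remove them. The mixture in adult gut must be measured separately at each age.

Small admixtures matter. Measured expression is (1 − f)M + fC, where f is the other cells' share of RNA, M is expression in macrophages and C is expression in the others. With f at 0.1 and C fifty times M, a gene reads about sixfold too high. Aging could thus alter the profile simply by altering f.

Begin with single-cell sequencing of the green fraction to identify its members. Then test whether also requiring a second macrophage reporter, such as red *mfap4*, depletes *lyz*, *cldnh*, *eomesa* and *flt3*, which mark the four populations in the order above. Success is not assured, since related myeloid cells may carry both labels and some macrophages only one. Without a validated gate, sum single-cell macrophage counts per fish, or call the bulk samples mpeg1.1-positive cells.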